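When does a ratio mean what it seems to? Urine measurements are divided by overall urine concentration to allow for water intake. A signal that stays at the instrument's noise floor then appears to rise as the urine thins, however often it is measured.

Some plant hormone sensors compare a degradable fluorescent protein with a stable one. At the shoot tip's centre, the ratio can drop even without the degradation tag. The cause is unknown, but the logic is shared: an assumed proportionality needs testing.

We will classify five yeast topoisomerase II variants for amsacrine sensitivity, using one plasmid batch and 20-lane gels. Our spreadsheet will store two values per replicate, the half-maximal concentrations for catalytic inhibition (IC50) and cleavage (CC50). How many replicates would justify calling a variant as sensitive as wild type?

These values are defined against each sample's own range, and repetition cannot recover what scaling removes. The cleavage plateau, like urine concentration or the stable protein, is an unexamined reference. A resistant variant could look reproducibly sensitive.

No number suffices for that spreadsheet. Bacterial variants can combine normal IC50 and reduced CC50 with collapsed maximal cleavage, which is reason to check in yeast. Match enzyme and DNA, confirm drug-free activity, and titrate to saturation. Add a column for plateau cleavage, as a percentage of input minus that enzyme's baseline. Start with three replicates, and let the uncertainty in both the variant/wild-type plateau ratio and potency determine whether more are needed.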